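Aluminum blasted by a laser onto a liquid triflate salt gives roughly a tenth as much aluminum monofluoride as it does on a related salt, bistriflimide. Scaling by exposed fluorine predicts far more. Competing reactions or product loss are probably responsible, so each type of salt needs its own measured response.

What I take from this reading is that a yield per unit of input belongs to the system that supplied it. Used elsewhere, it forecasts more of the same.

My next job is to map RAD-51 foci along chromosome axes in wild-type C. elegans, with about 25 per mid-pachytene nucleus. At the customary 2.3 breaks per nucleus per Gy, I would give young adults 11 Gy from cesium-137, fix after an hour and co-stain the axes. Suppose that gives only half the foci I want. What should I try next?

Here too I would be scaling from another system's response. Crossover markers and mammalian cells are my bistriflimide, and worm foci are my triflate. If the forecast runs high, I could waste weeks repairing a sound stain. The chemistry offers no mechanism, though, and whether fewer breaks form, or some are repaired quickly or without RAD-51, is unresolved.

These nuclei can add only about 0.7 foci per Gy, roughly a third of the break estimate, giving totals near 12 at 10 Gy and 25 at 30 Gy. My next try is therefore 30 Gy. Since findings differ among labs, I will check it alongside 0, 10, 20 and 45 Gy, with at least six gonads per dose across two replicates. The chemists can turn up their laser, but I have less room: at 60 Gy or more, foci can lose their normal preference for the outer thirds of chromosomes. For the map itself, I will stay at or below 30 Gy.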